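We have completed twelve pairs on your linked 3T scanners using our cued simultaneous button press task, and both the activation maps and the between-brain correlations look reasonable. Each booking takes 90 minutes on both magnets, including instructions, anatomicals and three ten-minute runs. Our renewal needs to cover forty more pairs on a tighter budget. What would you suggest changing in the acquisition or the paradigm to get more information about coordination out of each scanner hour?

I'd aim first for 60-minute bookings with the same 30 minutes of task. Two thirds of each booking currently goes on other things, and this would save 40 magnet hours across forty pairs.

- Move consent, instructions and practice outside the scanner, and have a team at each magnet so that positioning happens in parallel. Practice separately if you want to capture partners learning about each other.

- Keep one accelerated T1 of about three to five minutes and brief reversed phase-encoding scans for distortion correction. Run the T1 last, or while waiting for the other scanner.

- Keep the functional sequence if you plan to pool with the first twelve pairs. Otherwise, multiband 4, roughly 2.5 mm voxels and a TR near one second is a sensible choice, though the slow hemodynamic response limits the gain.

The larger scientific gain is in the paradigm, because a shared cue and similar movements can correlate two brains without any coordination.

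- Give about a third of the task time to a control with identical cues and presses, but a replayed partner. Mix conditions within each run in blocks of 30 to 40 seconds.

- Have partners press together after an uncued interval of a few seconds, then show who was early. This makes them predict each other, and each person's correction on the next trial measures adaptation.

- If you keep the cued version with the usual (RT1 + RT2)/8 margin, partners can win just by both reacting fast. How much this happens varies, so check for response times near 0.3 s and shuffled pairs winning as often as real ones. If so, pilot replacing each RT below 1.6 s with (exp(RT) − 1)/2.5 in the margin only, keeping the gap in raw seconds. Tell players that responding fast makes it harder, without giving the formula or breakpoint.

- Jitter trial spacing and occasionally shift the displayed asynchrony, so you can estimate responses to errors that you control.

Before committing, use your existing data to compare real pairs with shuffled pairs, aligned by trial, after removing the average task response. If real pairs still stand out, you have good renewal evidence and a reason to keep the task largely intact. If they don't, prioritize the control condition. Also compare estimates from two runs and three, although I'd cut task time last.

Pilot the shorter booking on two pairs, keeping one original run for continuity, and budget about 10% extra for failed sessions.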